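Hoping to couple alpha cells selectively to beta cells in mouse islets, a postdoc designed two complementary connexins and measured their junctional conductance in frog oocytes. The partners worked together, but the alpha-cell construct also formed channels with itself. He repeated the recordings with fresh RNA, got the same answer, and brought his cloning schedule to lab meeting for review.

Most people would mutate the construct until the oocyte current disappeared. That could sacrifice a usable protein, because such self-coupling may be undetectable in mammalian cells. This rests on little evidence, so he should check it first. Using a mammalian line without Cx43 or Cx45, he should verify membrane delivery and patch both self-pairings, mixed pairs and untransfected controls. Cloning should resume if self-coupling survives the change of host. If only the partners conduct, and the measurements are precise enough to exclude relevant leakage, he should move on to islets.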